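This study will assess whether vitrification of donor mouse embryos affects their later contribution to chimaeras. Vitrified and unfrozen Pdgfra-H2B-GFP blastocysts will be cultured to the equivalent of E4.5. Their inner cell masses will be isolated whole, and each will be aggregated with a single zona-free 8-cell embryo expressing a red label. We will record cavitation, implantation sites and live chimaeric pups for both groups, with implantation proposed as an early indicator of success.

A hasty tally of implantations would count doomed embryos as successes, and their later loss could be blamed on vitrification. When donor primitive endoderm faces away from the host, it remains outside in place of trophectoderm, producing blastocysts that implant but do not survive to birth. In both groups we will therefore attach the GFP-positive endoderm face to the blastomeres under fluorescence, with the epiblast outermost, and confirm its position in the culture well. Embryos with surface GFP will be reported as failed aggregations. Live chimaeras per embryo transferred will be the primary outcome.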